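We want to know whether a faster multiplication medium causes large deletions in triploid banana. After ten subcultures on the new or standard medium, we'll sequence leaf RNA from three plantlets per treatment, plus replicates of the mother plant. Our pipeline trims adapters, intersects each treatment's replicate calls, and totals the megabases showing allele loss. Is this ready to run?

Look at the intersection step, where one absence disqualifies a candidate without further examination. When a criterion assumes that all real cases look alike, its mistakes fall on those that don't, and the survivors seem to confirm the assumption. Whale catalogues meet this when they insist on broadside photographs. Healed bites that identify an animal can be clearer at a slant, probably because of shadows, so useful evidence gets binned.

Your slanted views are deletions distributed unevenly among plantlets, or among cells within a chimeric plantlet. Intersection can remove even a deletion carried by most of a culture. You would underestimate the damage and might approve a medium that causes plenty.

Change that step before running. Replicate agreement suits point markers, but large events need each plantlet compared with the mother separately. Use sites heterozygous in all her replicates, and flag consecutive genes losing alleles, whether shared or sample-specific. Allow partial losses, since leaves can retain an allele that is nearly absent from roots. Then Sanger-sequence a couple of sites per region in genomic DNA, covering dozens of plantlets per medium and several organs per plant, with the mother as control.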